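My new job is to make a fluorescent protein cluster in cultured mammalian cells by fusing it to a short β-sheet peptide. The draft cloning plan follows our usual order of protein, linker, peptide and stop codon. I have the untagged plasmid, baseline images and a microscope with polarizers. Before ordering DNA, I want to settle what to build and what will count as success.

The order needs changing first. A tag like Y15 can assemble weakly when nothing follows it, so our habitual layout could fail with a perfectly good peptide. I'll build start, tag, short glycine linker, protein, stop. If the protein needs its N-terminus free, I'll use protein, linker, tag, HA, stop, and mark the HA as essential on the map.

Support for this is limited to superfolder GFP and an HA tail, and the mechanism is unknown. I'll therefore run both layouts beside the draft version at similar expression.

Counting dots won't be enough to define success. Puncta appear to depend on the cargo oligomerizing as well, so a monomeric fusion may assemble and still look uniform. I'll subtract untransfected-cell background from the parallel and perpendicular channels and calculate r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), with G correcting detector bias. Energy transfer between neighboring fluorophores lowers r. Uniform cells with r well below the untagged value probably contain unresolved clusters, while unchanged r sends me back to tag position and expression.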